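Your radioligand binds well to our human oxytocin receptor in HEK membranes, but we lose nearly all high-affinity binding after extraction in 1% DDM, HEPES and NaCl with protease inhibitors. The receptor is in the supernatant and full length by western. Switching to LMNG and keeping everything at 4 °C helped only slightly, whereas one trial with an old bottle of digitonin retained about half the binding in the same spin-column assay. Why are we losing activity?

The likeliest cause is loss of cholesterol, which the oxytocin receptor needs for stability and high-affinity binding. DDM and LMNG strip it away, whereas digitonin is itself steroidal and tends to preserve associated lipids.

Extract fresh membranes with 1% DDM or LMNG plus 0.2% cholesteryl hemisuccinate (CHS) for one hour at 4 °C, with 10% glycerol. Keep detergent and CHS in the assay and spin-column buffers too, for example 0.05% DDM with 0.01% CHS. Compare against DDM alone and 1% GDN, a more reproducible digitonin substitute. Rescue by CHS would support sterol loss. Include it from the start, since late addition may not restore activity.

Your buffer also lists no magnesium, which promotes high-affinity agonist binding, so add 5 mM MgCl2 and use EDTA-free inhibitors. If the radioligand is an agonist, G protein uncoupling could contribute as well. Preserved antagonist binding would indicate folded receptor in a low-affinity state, for which mini-Gq may help.

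If binding stays poor, bind the ligand in membranes before extraction, since occupied receptor is usually more stable, or reconstitute promptly into nanodiscs containing cholesterol. Run a saturation curve on your best condition, with excess unlabeled ligand controls, to distinguish fewer active sites from weaker affinity.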